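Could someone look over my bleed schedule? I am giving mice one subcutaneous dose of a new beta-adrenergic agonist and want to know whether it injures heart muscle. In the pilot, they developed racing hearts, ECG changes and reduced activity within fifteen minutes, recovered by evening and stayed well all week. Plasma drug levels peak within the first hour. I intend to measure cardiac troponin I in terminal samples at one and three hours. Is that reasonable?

A hurried recommendation to move your bleeds to 24 and 48 hours could give you a false negative, because an early burst of troponin may have largely cleared by then.

Those later times are meant for a single dose followed by days of apparent health and then illness. In that setting, markers can climb and fall during the quiet stretch, so samples at peak exposure and at illness can both miss them. Your mice show cardiac signs within fifteen minutes and have no later illness. Both that onset and the drug's mechanism point to rapid injury, if there is any.

Go ahead with one and three hours. Include vehicle controls at each time, handle and bleed them identically, and avoid cardiac puncture if you can, since the needle itself can release troponin. A clear rise over controls supports heart muscle injury, while a negative applies only to the hours sampled. Marker timing is not consistent across labs or compounds, so check your own values. If they are still climbing at three hours, add a later group.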